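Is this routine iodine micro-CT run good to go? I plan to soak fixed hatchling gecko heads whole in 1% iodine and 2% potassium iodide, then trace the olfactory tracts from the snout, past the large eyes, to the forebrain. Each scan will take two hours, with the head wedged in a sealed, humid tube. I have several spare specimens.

Drying and movement often spoil long scans, but your sealed, snug mount covers both.

Less obvious is that you are following something thin between two bulky neighbours that may stain intensely. Highly attenuating objects act as unintended beam filters, producing dark bands that can erase fine detail between them.

In fish heads, the lenses gather enough iodine to cause these beam-hardening artefacts. I can only suspect the same of geckos, but if so, a continuous tract could appear thinned or broken.

Test two spares first. Leave one whole, and remove both lenses from the other before staining. Cut through any spectacle, make a small incision at the corneal rim, free the lens and lift it out, leaving the eye cup behind. Keep both skulls closed, refresh the stain daily and scan at each change, since the few days that suffice for small fish may not suit scaly skin. If only the whole head shows streaks across the tracts, make lens removal your standard first step.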